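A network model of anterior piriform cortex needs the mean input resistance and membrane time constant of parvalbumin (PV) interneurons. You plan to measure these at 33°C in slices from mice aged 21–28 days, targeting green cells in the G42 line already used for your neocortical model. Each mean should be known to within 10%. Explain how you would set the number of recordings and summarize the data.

A precision calculation assumes that the sample comes from the intended population. Here membership is decided by a single marker, taken beyond the region where its meaning was established. Other cell types can carry the same marker in a new tissue, and replication does nothing to remove them. Thus a sorting rule for spinal glial progenitors collects mostly neurons from embryonic rat dorsal forebrain, however strictly it is applied.

G42 would do something comparable to this model. The averages would converge on a resistance about six times too high and a time constant about four times too long, making the simulated PV cells too slow and too easily driven by current.

The reason is that the few cells G42 labels in piriform are a different type, adapting and near 450 MΩ, whereas local PV-Cre cells are fast-spiking and near 75 MΩ. I would therefore run a pilot in PV-Cre reporter mice, confirmed by staining, and keep G42 cells out of the averages. For 95% confidence, the number of independent observations is roughly the square of twice the pilot standard deviation divided by the square of the tolerated error. I would apply this to per-mouse means for both properties and use the larger number.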